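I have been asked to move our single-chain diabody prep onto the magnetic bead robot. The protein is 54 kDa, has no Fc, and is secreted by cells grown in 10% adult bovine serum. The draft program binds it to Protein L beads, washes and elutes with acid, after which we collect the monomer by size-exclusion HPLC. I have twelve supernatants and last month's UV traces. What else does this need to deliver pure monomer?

Beads do not change what is in the serum. Despite the binding charts, bovine IgG can carry through Protein L capture, along with albumin–product complexes and kappa chains of about 50 kDa. The HPLC would hide those chains inside my monomer peak.

The evidence comes from one construct in plasma, and our medium has roughly a tenth as much IgG, so I will first test an eluate by bovine IgG ELISA. If IgG is present, having no Fc becomes useful, because Protein G should hold the IgG and leave the diabody in solution. After confirming that the diabody does not bind, I will exchange neutralized eluates into PBS at pH 7.2, add Protein G beads and **program the robot to save the liquid**. Removal is 1 − (IgG mass after / IgG mass before), and I will measure product recovery too.

Kappa chains may remain. I will silver-stain about 500 ng per HPLC fraction on nonreducing 8% gels, and check whether any 50 kDa band falls to 25 kDa on reduction. After blotting for product and albumin, I will pool the cleanest fractions, avoiding the dimer shoulder.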